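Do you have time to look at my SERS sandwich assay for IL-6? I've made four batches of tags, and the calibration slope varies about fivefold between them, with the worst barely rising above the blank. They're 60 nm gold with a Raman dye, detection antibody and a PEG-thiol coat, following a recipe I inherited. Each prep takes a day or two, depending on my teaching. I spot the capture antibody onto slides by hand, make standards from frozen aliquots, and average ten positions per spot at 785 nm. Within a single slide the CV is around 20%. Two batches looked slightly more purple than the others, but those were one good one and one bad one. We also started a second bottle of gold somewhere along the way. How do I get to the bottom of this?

I'd first suspect the variable prep time. Dye, antibody and PEG-thiol compete for gold, so an overnight pause, especially in PEG, can strip dye or antibody. If your antibody is simply adsorbed, a night in excess thiol may remove nearly all of it, even though it went on first. Some conjugates hold up fine, so check yours with steps 3 and 4. Color doesn't track performance, and 20% scatter can't explain a fivefold change, though variation between slides still could.

1. Run all four batches on one slide at matched optical density, with a blank, middle and high standard from one dilution series. If they converge, look at slides and standards, and fix spotting humidity, drying time and thawing. If performance follows age, suspect storage.

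2. Measure each batch's Raman signal in suspension, along with its UV-vis spectrum. If brightness tracks slope, the problem is dye loading or clustering. Check for extra extinction at 700 to 800 nm, because a few dimers can dominate at 785 nm with little color change. Consistent dye concentration, addition rate and mixing are the fix.

3. Test the tags on nitrocellulose dots of IL-6 and of an antibody against the detection antibody's species, judging by color. Weak binding to both suggests lost or buried antibody, so reduce PEG concentration, time or length. Binding only to the secondary suggests inactive antibody, so try a fresh aliquot and check the adsorption pH.

4. Match your notes on pauses and bottles to the slopes, then make four small preps together, using each gold bottle with both a 30 minute and an overnight PEG step. Duplicate them if you can. If the bottle matters, compare pH, peak and optical density, and retitrate dye and antibody for each lot.

From then on, time every step and pause for teaching only after the final wash. Keep a good batch refrigerated as a reference on every slide. If fixed timing doesn't settle it, or the tags need a long PEG step to stay stable, couple the antibody covalently through carboxyl-PEG-thiol, or react it with orthopyridyl disulfide-PEG-succinimidyl valerate before adding it to the gold. Either gives it a sulfur anchor that resists displacement. Confirm binding after the final wash, then make one batch large enough for the study.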